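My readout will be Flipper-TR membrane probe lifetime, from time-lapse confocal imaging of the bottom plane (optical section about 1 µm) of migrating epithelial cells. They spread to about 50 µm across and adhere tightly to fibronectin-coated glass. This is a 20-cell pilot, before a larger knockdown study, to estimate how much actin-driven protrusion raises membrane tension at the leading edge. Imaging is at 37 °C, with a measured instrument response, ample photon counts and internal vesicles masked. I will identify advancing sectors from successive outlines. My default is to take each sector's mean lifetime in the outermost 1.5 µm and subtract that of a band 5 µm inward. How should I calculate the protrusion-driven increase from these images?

The proposed subtraction measures protrusion only if the two bands would have equal lifetimes without it. Temperature, instrument response, photon counts and vesicles are covered, so the remaining issue is which membrane each band contains.

A lamellipodium is roughly 0.1 to 0.2 µm thick, so a 1 µm section at the edge collects both the upper and lower membranes. At 5 µm inward, the cell may be thick enough for the upper membrane to leave the section, leaving mostly the adherent surface. Flipper-TR reports lipid packing, which depends on composition as well as tension, and these surfaces need not match. Tight adhesion can also sustain spatial differences in packing. A stationary edge could therefore show an edge-minus-interior difference as large as the effect sought.

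Subtracting that baseline requires edges that are not advancing, which the time-lapse outlines can identify. Retracting edges are unsuitable because they may be thicker and under load. Pauses in the same sector offer the closest geometric match, with stationary, similarly flat sectors of the same cell as the fallback. Actin can still push during a pause, so this comparison isolates the change associated with advance rather than the whole contribution of actin.

Converting that change into tension would require a calibration for these membranes, since the lifetime response varies with composition. The result should therefore stay in time units.

For each sector and frame, calculate D as the outer-band lifetime minus the inner-band lifetime. Then calculate D during advance minus D at the matched stationary edge, and average within each cell. Report the mean and confidence interval across the 20 cells as the protrusion-associated lifetime change in picoseconds, and use the between-cell variation to size the knockdown study.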